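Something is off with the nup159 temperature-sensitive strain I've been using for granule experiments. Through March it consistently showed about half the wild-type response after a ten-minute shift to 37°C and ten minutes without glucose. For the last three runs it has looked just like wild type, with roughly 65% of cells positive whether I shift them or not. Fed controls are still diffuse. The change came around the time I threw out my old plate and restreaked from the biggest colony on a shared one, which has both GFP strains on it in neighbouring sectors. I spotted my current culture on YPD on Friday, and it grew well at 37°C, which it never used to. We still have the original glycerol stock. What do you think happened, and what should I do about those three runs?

You most likely picked up the wild-type GFP strain from the neighbouring sector. That explains the timing, the big colony, growth at 37°C and the normal granule response. A revertant or suppressor is possible, but less likely.

- Streak the original glycerol stock on its own plate at 23 to 25°C.
- Spot dilutions of three or four typical colonies at 25°C and 37°C, beside wild type and your current culture, and read them after two to three days.
- Save the suspect culture and check any distinguishing marker, or sequence the nup159 mutation. Wild-type strain markers indicate a mix-up, while a retained mutation suggests a suppressor. Wild-type sequence alone can't separate a mix-up from true reversion.

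Exclude all three runs from the mutant analysis whichever it was, and don't relabel them as wild-type replicates. Keep the data with a note about the restreak and failed temperature test, and flag anything else made from that culture. The March results should stand if the stock reproduces them.

Repeat the three runs with separate verified colonies, spotting each culture at 37°C on the day. Tell whoever else uses the shared plate, and avoid the biggest colonies in future, since that favours contaminants and suppressors.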